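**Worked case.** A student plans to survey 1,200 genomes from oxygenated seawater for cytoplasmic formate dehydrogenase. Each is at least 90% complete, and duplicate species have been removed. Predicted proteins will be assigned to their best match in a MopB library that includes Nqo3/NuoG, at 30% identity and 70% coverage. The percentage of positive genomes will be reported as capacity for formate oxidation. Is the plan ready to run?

**Solution.** The plan measures similarity along a whole protein but draws a conclusion about its active site. The two can part company in any family where some members have lost their cofactor, because a missing ligand is just one mismatch among hundreds of positions.

NuoG is such a member. It retains the MopB fold and the iron-sulfur domains of NAD-dependent formate dehydrogenases, and as part of complex I it is common in aerobes. A substantial share of the enzyme's apparent hits could therefore be NuoG, making ordinary respiration look like widespread formate use.

The plan needs another stage, because best-match assignment makes this error even when NuoG is in the library. The student should search the nucleotide sequences and translate full genes, as predicted proteins are often cut short at selenocysteine. Every hit must then be aligned with references of both kinds, and the metal-ligand column located from a known structure. Only cysteine or selenocysteine in that column qualifies a sequence. Prevalence is the number of genomes with a qualifying sequence divided by 1,200, stated with and without unresolved fragments and alongside the fraction of hits rejected.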